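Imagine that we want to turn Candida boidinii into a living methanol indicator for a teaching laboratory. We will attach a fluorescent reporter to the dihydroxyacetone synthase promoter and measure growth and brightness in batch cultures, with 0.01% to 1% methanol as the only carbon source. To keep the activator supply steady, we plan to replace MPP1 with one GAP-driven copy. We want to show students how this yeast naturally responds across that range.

Taken at face value, those flasks would tell the class that a methanol-using yeast cannot use methanol. We would have caused that ourselves. One GAP-driven copy leaves the cells with insufficient activator, so target transcripts fall and C. boidinii fails to grow, however well it did on glucose.

You might suggest more copies. For growth in Komagataella phaffii, that works: one GAP-driven MIT1 is slow, and two are normal. In our yeast, three copies still make less transcript than the induced native promoter, and growth is sluggish. Formaldehyde persists in those slow cultures and may hold them back.

Now remember what we wanted to show. Dihydroxyacetone synthase expression normally peaks near 0.1% methanol, and extra GAP-driven copies do not recover that shape in either species. Nor should we double the native-promoter gene, which in C. boidinii lowers target transcripts and slightly slows growth.

So we will leave one MPP1 copy under its own promoter, add the reporter, and check two or three verified clones against the parent for several days on methanol before class.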